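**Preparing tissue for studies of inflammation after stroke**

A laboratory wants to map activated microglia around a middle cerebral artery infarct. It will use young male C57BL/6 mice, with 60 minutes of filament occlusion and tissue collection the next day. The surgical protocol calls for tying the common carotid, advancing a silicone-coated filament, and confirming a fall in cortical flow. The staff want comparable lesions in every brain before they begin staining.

Leave the common carotid open throughout occlusion. In about half of these mice, the posterior cerebral artery lacks a basilar connection and depends on carotid flow. Tying the carotid can therefore infarct the hippocampus and thalamus too, roughly doubling the lesion. Insert the filament through the external carotid stump, and limit collateral flow by tying the pterygopalatine artery until withdrawal. Use a 1.5 mm coating, since a long one can block the posterior artery's origin. Results differ between laboratories, so examine posterior sections from a few pilot brains first.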